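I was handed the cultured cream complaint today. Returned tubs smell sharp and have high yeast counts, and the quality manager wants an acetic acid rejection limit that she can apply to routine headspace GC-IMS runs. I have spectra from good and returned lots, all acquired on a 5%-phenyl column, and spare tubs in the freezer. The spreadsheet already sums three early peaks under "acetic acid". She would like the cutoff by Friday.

The yeast counts matter here. Yeasts make ethanol and ethyl acetate, and cultured cream already contains diacetyl. On this column type, the ester can pass for two acid peaks and diacetyl for the third, while even 700 mg/L or so of real acid may give nothing. A cutoff on that sum could reject pleasantly buttery cream and pass vinegary cream.

I can't assume that we have this overlap, since experience varies between labs. I'll inject each of those four compounds alone to find out.

Above all, I need to know whether we see acid in cream. I'll have the returns assayed, then bring a low-yeast lot to at least their acetic acid level at the same pH. If the peaks don't grow, the limit must rest on the separate assay. I'll pencil in ethyl acetate or diacetyl only where my standards agree.

Should diacetyl sit on the acid, I'll try a polar column or, if our drift tube allows, about 120 °C. Heat may not improve sensitivity, so I'd repeat the standards and spike before proposing any number.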